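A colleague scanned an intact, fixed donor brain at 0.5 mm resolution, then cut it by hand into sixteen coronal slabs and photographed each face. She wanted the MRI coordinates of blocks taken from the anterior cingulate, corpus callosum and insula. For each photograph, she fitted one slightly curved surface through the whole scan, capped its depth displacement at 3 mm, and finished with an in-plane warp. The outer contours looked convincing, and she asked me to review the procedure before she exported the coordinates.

Fitting one smooth surface is customary, but it cannot follow a jump in depth at the midline. During cutting, the fissure opens or closes and the hemispheres apparently slide front to back, so one stroke can meet them at different MRI levels. Her cingulate and callosal blocks lie where this matters most.

She should make a 3D MRI mask for each hemisphere and register every photograph twice. After converting it to grayscale and downsampling to 0.5 mm, she should compute modality independent neighborhood descriptors (MIND), which record each pixel's similarity to its eight neighbors. The cost is the summed Euclidean distance between descriptors in the photograph and resampled MRI. With a bounded, gradient-free optimizer, each run goes as follows.

1. Search rigid poses across about 20 mm of depth and 30° about each axis, refining the best from coarse to fine resolution.
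2. Fit a 3D affine transformation.
3. Fit in-plane displacements at about 32 evenly spaced control points, interpolated with Gaussian radial basis functions.
4. Optimize in-plane and through-plane displacements together.

The last step is essential, because her final warp merely distorts any anatomy sampled at the wrong depth. Her 3 mm cap must also widen, since displacements can reach 6 to 7 mm.

She should then blend the mappings as T(x) = w(x)T_left(x) + (1 − w(x))T_right(x), avoiding a seam through her blocks. Letting w fall smoothly from one to zero across the midline is reasonable but untested, so she should choose a width that aligns the callosum without folding.

I would overlay the photograph's gray-white boundary on the MRI after every step, and inspect both sides and the midline after blending. Differing gyral patterns suggest wrong depth, and the Jacobian should show local size changes of roughly 10%. Support for blending is visual, so she needs independent landmarks before quoting an accuracy.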